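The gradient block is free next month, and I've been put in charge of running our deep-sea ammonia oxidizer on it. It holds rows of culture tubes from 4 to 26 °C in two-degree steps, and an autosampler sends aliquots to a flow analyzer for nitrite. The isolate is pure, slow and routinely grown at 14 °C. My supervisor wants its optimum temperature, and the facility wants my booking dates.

Ordinarily I'd load the block once and let the software fit a peak, but that would only tell me where the cells start fastest. Finer spacing and frequent readings add no generations. A cold-adapted strain can lead in a warm row, then deteriorate there through the second and third transfers.

So I need at least three consecutive passages, with each fresh tube seeded from its predecessor at the same temperature. Reloading from stock would just repeat the first exposure. I'll maintain triplicates in the leading row, the rows beside it and the 14 °C row, diluting one in five at 650 µM nitrite whenever each tube gets there. The old tubes can run to completion.

From the exported readings, I'll regress ln(nitrite) on time within the exponential stretch. Rows whose slopes or plateaus keep eroding relative to 14 °C are out, and uncertain rows continue. The quickest stable row is the optimum. The precedent is only one strain, so ours may show no drift at all.

I'll request an extendable booking and put the coldest tubes in separate incubators for about a year.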